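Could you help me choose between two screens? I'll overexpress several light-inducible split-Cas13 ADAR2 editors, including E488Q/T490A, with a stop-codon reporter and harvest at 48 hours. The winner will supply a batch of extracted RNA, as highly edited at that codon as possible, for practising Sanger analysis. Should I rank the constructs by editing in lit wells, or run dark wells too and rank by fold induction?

Ranking an inducible system by its output alone can conceal how much it does while nominally off. Strong T7 promoters, for example, go on expressing even when bacteria are saturated with repressor. Your editors have a comparable habit: overexpressed hyperactive ADAR2 edits without guide or light, and E488Q/T490A raises this background along with induced editing.

That misleads anyone who needs to attribute editing to illumination or to control its timing. You need only the final edited fraction, and a base converted in darkness reads exactly like one converted under the lamp. Fold induction might even reject your best producer.

Use the lit wells. Sequence their RT-PCR products, divide the guanosine peak by the summed adenosine and guanosine peaks, and take the highest.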